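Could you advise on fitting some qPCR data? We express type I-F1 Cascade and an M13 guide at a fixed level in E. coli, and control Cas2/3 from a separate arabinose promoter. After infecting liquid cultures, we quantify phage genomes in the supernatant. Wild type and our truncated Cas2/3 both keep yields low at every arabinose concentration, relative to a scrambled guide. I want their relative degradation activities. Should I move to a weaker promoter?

Remove the Cas2/3 gene altogether before changing promoters. Cascade of this subtype can restrain M13 through binding, and if that explains your low yields, no reduction in enzyme will produce a dose response. Your scrambled guide abolishes binding as well, so it cannot tell you.

Begin by running the qPCR on cultures with guide only, guide plus Cas2/3, guide plus Cascade, and everything together. The precedent is a single system assayed by plaques, so yours needs its own test. Should Cascade be sufficient, fit nothing to these curves, as the truncation could be entirely inactive.

Next, clone the fully matched protospacer with its PAM into a multicopy vector. Introduce this and the empty vector separately into the wild-type, truncated and Cascade-only strains. Spread dilutions on inducing plates that select for every plasmid, and repeat independently at least three times. Divide empty-vector colonies per microgram by target colonies per microgram.

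Expect a real but partial effect from Cascade alone. Once wild type stands clearly above it, see where your truncation falls between them, and verify degradation using purified components.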